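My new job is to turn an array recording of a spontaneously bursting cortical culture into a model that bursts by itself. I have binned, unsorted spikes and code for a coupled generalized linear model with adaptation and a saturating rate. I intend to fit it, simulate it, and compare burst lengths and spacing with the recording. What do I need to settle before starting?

The count distribution comes first, since every draw gets fed back. I could reach for a stock Poisson simulator, but negative-binomial noise is what trims these bursts to a shorter length. Without it, the same parameters would give me frequent bursts that are slow to stop. Could I refit under Poisson to compensate? No, that leaves very sparse bursting. I'll therefore fix the shape r beforehand, fit by negative-binomial likelihood, and simulate with matching draws. My export will contain the sampler and r as well as the weights.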